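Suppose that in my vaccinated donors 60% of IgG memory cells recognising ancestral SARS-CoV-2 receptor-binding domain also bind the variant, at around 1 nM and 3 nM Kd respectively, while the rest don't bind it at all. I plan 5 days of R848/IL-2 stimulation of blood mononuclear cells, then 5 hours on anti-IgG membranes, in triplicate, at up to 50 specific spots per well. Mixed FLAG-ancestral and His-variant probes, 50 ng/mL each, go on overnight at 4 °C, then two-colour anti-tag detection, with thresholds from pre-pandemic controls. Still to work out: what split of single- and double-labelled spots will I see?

I need to know whether a cross-reactive spot holds enough of each probe to register in both channels. Taking the domain as a roughly 30 kDa monomer, 50 ng/mL is about 1.7 nM. Concentration divided by Kd is then 1.7 for ancestral and 0.57 for variant. Competing for the same sites, they occupy about 52% and 17% respectively, whereas the variant alone would occupy 36%. Competition therefore halves the variant signal, but each spot contains millions of sites and will carry both probes. Exclusion would need a much larger affinity gap than threefold.

Could the probes run out? A 100 µL well holds about 10^11 molecules of each. Fifty spots with roughly 10^7 antibodies apiece offer about 10^9 sites, so depletion is around a percent. Overnight incubation should also bring binding reasonably near equilibrium.

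What remains is whether the weaker signal survives washing and clears the threshold. At nanomolar affinity, dissociation takes roughly minutes to hours, so I expect some loss, although rebinding within a dense spot and bridging by bivalent anti-tag antibodies will slow it. Even a few percent occupancy leaves hundreds of thousands of probes in a typical spot, and thresholds from pre-pandemic controls should be low. I would mainly lose the variant signal from the weakest secretors. Variant-only probe wells would reveal any meaningful loss from competition. With at most 50 spots per well, chance overlaps will create few false doubles.

Assuming both kinds of memory cell respond similarly to stimulation, I expect about 60% double-labelled spots, 40% ancestral-only and essentially no variant-only spots. In a 50-spot well, that is around 30 doubles and 20 singles, with any bias slightly towards singles. The doubles will carry roughly three times as much ancestral probe as variant, so I should score them by positivity in each channel without requiring equal brightness.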